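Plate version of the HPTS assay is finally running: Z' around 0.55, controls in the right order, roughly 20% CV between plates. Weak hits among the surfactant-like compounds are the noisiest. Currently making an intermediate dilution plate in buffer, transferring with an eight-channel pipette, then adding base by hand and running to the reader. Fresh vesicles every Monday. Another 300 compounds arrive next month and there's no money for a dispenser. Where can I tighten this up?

My first suspect is the intermediate plate, since surfactant-like compounds in buffer can aggregate and stick to plastic. Try diluting in DMSO instead and transferring directly into the vesicles, keeping DMSO at 1% with consistent mixing. The benefit varies, and mostly aqueous stocks can work about as well in HPTS assays, so compare both routes on one plate using a few noisy hits before switching. Then fix and record the stock solvent and concentration.

Next comes timing, especially if results drift with column order. Try adding base first, reading a baseline, then starting with compound. Work beside the reader, a few columns at a time, and compare 460/405 excitation ratios at equal elapsed times.

If controls drift through the week, use vesicles within two or three days, and match lipid concentration between batches.

Your Z' is already adequate, so normalise to each plate's vehicle and reference wells and screen in duplicate. Check hits for carboxyfluorescein leakage, because weak surfactant hits may simply be damaging membranes.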